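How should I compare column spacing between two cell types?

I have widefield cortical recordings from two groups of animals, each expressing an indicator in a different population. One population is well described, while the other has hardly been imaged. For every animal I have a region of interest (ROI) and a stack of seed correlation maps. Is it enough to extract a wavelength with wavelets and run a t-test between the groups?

First find out what wavelength your code returns for a featureless map inside each animal's ROI. A wavelet search always yields a best value. When correlation is high everywhere, the edges of the mask can determine that value, and it may look just like a column spacing. Your t-test could then be comparing columns with an outline.

1. Build a null for each animal by filling its ROI with a constant correlation. If your pipeline removes the mean, substitute a smooth, nonperiodic decay with matched noise.
2. Process real and null maps identically. Filter broadly, say 0.05–3.2 mm, since narrow filters can create periodicity. Over a grid of seeds, fit Morlet wavelets with k = 7, 24 orientations and 0.005 mm steps bracketing the expected spacing. Average the best local wavelengths per animal.
3. Within each group, run a paired test of real against null. Report both values and the confidence interval of their difference. Experience with this artifact comes from few animals and one pipeline, so do not borrow anyone else's null.
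4. Look for repeating patches, and plot correlation against distance. Modules produce a dip and rebound, whereas widespread activity declines steadily.
5. Put the unfamiliar group's ROIs over clearly modular maps. If the spacing survives, those ROIs can reveal comparable columns.
6. Compare spacings only if both groups show repeating patches and depart from their nulls. Otherwise, report that modular spacing could not be established in the failing group.

Matching the null does not prove that modules are absent, since they could be masked or happen to share its wavelength. Two-photon imaging helps distinguish uniform activation from intermingled responses: high correlations both under 100 µm and at 300–400 µm indicate widespread coactivation. Finally, limit your claim to the activity you recorded, because spontaneous and evoked patterns can differ.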